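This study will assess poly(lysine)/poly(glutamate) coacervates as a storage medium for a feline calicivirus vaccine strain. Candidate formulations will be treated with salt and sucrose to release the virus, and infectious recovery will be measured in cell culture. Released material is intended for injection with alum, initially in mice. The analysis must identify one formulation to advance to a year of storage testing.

Base selection on mouse IgG raised by unheated material. Similarly prepared porcine parvovirus elicits less IgG than free virus despite remaining infectious, so calicivirus warrants checking. At matched antigen and alum doses, compare each candidate with free virus in buffer and in release solution, alongside a polypeptide-only control. Report coacervate-to-control ratios of geometric mean ELISA titers against native antigen, with confidence intervals. Before any polymer change, compare the two free-virus groups to assess the solution's own effect. Advance the candidate best supported by its antibody response.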